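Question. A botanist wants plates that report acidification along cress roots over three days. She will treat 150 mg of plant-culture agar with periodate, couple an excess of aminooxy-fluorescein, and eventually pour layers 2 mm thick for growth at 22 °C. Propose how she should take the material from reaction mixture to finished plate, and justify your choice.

Model answer. Surplus reagent has to be separated from a gel-forming polymer. Even freely soluble compounds may leave such polymers reluctantly, probably because the network retains them, so an empty rinse says little about the interior.

Labeled agarose still contains substantial free dye after weeks in water. Agar is largely agarose, so the same should be suspected. Roots might absorb that dye, altering local brightness and giving a false acidification profile.

In agarose, DMSO dissolution, acetone precipitation and an acetone soak remove all detectable mobile dye. She should try dissolving her rinsed product in 20 mL DMSO, precipitating it, and soaking it overnight in 200 mL acetone before rinsing and drying. Because success with agar is unproven, she should recast a sample and photobleach several spots, following one for 1–2 hours, with water-washed agar for comparison. She should pour plates only if the purified sample shows no recovery.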